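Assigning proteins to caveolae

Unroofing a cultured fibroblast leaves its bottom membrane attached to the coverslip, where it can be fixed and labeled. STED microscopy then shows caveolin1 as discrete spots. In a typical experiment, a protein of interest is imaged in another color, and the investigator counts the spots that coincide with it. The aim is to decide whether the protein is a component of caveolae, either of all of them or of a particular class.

Image clathrin as a third color, and test any partial overlap against chance before interpreting it. On these membranes, an overlap of about one fifth describes both tagged EHBP1, which occupies highly curved caveolae, and at least one overexpressed dynamin2 mutant, which chiefly marks clathrin sites. The percentage alone therefore cannot establish residence.

Stain clathrin heavy chain with Thermo Fisher MA1-065 at 1:2000 to see whether the candidate occupies clathrin sites. From several cells, individually score several hundred caveolae remote from clathrin, taking 150 nm between edges as a provisional limit. Compare them with equally sized, equally remote patches lacking caveolae.

A clear excess at caveolae is explained by neither coincidence nor nearby clathrin. If there is none, record no detectable association away from clathrin and leave the overlap near it unsettled.

Follow an excess with endogenous staining and correlated STED and platinum replica electron microscopy, which identifies caveolae structurally but can overlook transient or sparse binding. Reserve the word "caveolar" for candidates supported by both the native stain and the correlated images.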